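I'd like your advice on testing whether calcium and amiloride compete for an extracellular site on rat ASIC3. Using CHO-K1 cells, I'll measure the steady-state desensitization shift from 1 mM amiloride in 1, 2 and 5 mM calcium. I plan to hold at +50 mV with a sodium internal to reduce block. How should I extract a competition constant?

The natural first move is fitting shift against calcium, but your conditions leave almost nothing to fit. In 2 mM calcium, expect about 0.1 pH units, versus roughly half a unit at −70 mV, probably because the shift depends on the pore.

First measure control and amiloride curves at both voltages in 2 mM calcium. Use one internal throughout, since sodium's own role is unsettled. Raising calcium does shrink the shift, but that alone cannot demonstrate a shared extracellular site. Run your series at −70 mV, with drug-free controls at every concentration, and report an interaction without assigning its location.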